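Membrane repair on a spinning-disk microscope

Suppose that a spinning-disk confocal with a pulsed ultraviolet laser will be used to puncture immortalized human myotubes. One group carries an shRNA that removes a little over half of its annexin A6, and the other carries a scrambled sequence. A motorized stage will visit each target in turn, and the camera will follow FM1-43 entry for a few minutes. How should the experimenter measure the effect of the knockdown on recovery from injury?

Follow each cell's fate as well as its fluorescence. After two-photon wounding in one partially depleted line, about half the traces are unclassifiable, yet roughly two thirds of the cells detach within an hour, against a tenth of controls. Counting obvious dye failures can therefore understate the effect. Laboratories differ in their results, so check this with your cells and laser.

Choose a dose that most controls survive. Map targets and unwounded neighbors on gridded glass in both groups. Using controls with and without calcium as references, classify traces as repaired (low plateau), unrepaired (large continuing rise) or undetermined. One hour after wounding, score every mapped cell as attached or missing, excluding none, and stain for viability.

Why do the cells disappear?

The cause is unsettled. They may die from failed resealing, but weak adhesion or off-target effects could also remove them. Before blaming repair, see whether unrepaired traces predict loss, and confirm with a second shRNA or rescue.

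Do not rely on attachment if unwounded cells leave or dead cells stay. If traces are ambiguous and the extra loss requires wounding, report loss and viability beside all three dye categories.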